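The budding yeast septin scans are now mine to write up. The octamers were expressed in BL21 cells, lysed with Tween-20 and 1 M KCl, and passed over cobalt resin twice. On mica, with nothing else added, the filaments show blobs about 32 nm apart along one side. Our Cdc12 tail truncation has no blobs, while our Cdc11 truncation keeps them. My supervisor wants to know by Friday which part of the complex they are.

The natural move is to label them Cdc12 tails. But E. coli lipid riding on those tails would give the same repeat and the same truncation results, and it can apparently survive this purification. That idea rests on imaging and deletions, so I need chemistry.

I'll extract all three preparations and a buffer blank with chloroform and methanol, then run thin-layer chromatography against phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and Tween standards, including a spiked sample to check sensitivity. Meanwhile, if the blobs fuse between scans, my caption will read "putative co-purified lipid clusters."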